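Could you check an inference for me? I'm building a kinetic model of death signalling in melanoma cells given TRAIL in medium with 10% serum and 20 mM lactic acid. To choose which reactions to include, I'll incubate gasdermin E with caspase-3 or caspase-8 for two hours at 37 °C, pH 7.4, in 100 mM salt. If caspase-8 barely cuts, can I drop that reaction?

You would be measuring two different enzymes in one environment and carrying their ranking into another. Any common recipe flatters the candidate it happens to suit. Newborn mouse pituitary cells, for instance, seem little better than adult cells at forming organoids in medium designed for adults, yet far outdo them in a simpler one, possibly because they make several of the supplements themselves.

Your inherited recipe is the pH 7.4 buffer, whereas lactic acid can acidify the cells you are modelling. Caspase-8 happens to cut gasdermin E weakly in standard buffer but markedly better at pH 6.5, at the Asp270 site that caspase-3 uses, and it appears to bypass caspase-3 in acidified cells. Your model could therefore credit one enzyme with the other's work.

The evidence is limited to blots and the mechanism is unknown, so you will need your own rates. Run 2 µM substrate with and without 100 nM of each enzyme at pH 7.4, 7.0 and 6.5, sampling at 0, 30 and 120 minutes. Then measure intracellular pH under your treatment, and decide which reactions to keep from assays at that value.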